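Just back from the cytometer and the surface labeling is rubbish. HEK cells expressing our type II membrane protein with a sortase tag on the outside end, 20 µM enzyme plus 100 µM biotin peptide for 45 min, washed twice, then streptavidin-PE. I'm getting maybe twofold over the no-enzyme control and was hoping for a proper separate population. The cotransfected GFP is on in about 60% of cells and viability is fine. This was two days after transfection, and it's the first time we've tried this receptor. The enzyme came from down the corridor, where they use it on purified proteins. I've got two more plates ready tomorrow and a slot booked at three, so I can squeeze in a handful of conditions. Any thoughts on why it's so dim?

I'd check the borrowed enzyme and your buffer first. Wild-type sortase can be fine on purified proteins but is feeble on cells, so ask for the pentamutant or heptamutant. Wild type and pentamutant also need calcium: use 5 to 10 mM in serum-free HEPES-buffered saline, since it precipitates in PBS.

Check the peptide tonight too. A type II protein has its C-terminus outside, so it should carry the recognition motif, and the biotin peptide needs free N-terminal glycines. A motif-bearing peptide would just give weak labeling of other surface proteins.

The other big suspect is poor surface expression, as GFP only reports transfection. Stain unpermeabilized cells with an antibody against the ectodomain or an external epitope tag. Harvest with EDTA, since trypsin can clip the tag, and wash it out before labeling.

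Tomorrow, run that antibody stain, today's conditions, and evolved enzyme at 20 µM with 500 µM peptide for 45 minutes at 37 °C. Match the last with no-enzyme and untransfected controls. Gate on GFP-positive cells with proper compensation, and regate today's data too, because a bright subset may be hiding.

Good antibody staining with poor labeling means you should test the reagents on your neighbors' purified substrate and, if they work, add a flexible spacer before the motif. Poor staining points to trafficking or shedding, so blot the cells and medium.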